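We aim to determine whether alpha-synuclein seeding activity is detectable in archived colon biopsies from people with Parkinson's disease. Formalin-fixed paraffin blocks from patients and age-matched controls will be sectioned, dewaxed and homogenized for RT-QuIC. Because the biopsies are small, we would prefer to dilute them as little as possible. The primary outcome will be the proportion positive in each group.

Loading will be settled before study samples are scored. In prion RT-QuIC of fixed human brain, at least one assay gives reactions in some negatives at concentrations where true cases still amplify. Whether alpha-synuclein assays of colon behave similarly needs testing, so amplification of a positive control will not by itself justify heavy loading.

To exclude transfer between specimens, we will face each block with a new blade and collect sections with another. Questionable specimens will be recut, as reassaying a homogenate would preserve any contamination.

A pilot will test several cleanly cut negatives in four wells each at 10⁻², 10⁻³ and 10⁻⁴, beside a weak positive. Unseeded wells must stay flat. We will then titrate known positives and dozens of identically processed negatives. The 10⁻⁴ starting point for brain prions will not be adopted automatically, because needless dilution could hide scarce seeds.

If concentrated negatives remain flat and the weak positive amplifies, concentrated loading will stay eligible. The primary outcome will use whichever dilution separates the controls best, with its threshold confirmed on an independent set.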